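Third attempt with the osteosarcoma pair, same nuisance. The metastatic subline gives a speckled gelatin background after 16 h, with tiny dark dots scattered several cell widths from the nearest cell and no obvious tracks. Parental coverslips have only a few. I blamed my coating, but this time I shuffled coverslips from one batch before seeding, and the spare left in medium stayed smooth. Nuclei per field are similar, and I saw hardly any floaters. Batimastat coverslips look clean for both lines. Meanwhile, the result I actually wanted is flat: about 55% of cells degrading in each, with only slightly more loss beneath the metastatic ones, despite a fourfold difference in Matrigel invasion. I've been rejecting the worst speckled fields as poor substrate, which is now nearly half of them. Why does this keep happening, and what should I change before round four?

The speckling is probably your result, so stop rejecting those fields. It follows the metastatic line across shuffled coverslips, needs cells and disappears with batimastat, which points to metalloproteinase activity. Discrete, distant dots suggest shed vesicles carrying a protease such as MT1-MMP. Soluble enzyme would usually cause more diffuse fading, and migration footprints are less likely without tracks, though fixed images cannot exclude them.

Before round four, restore the rejected fields and reanalyse blind, setting one threshold against manual counts and estimating false spots from your cell-free spare. Count spots beneath cells per degrading cell and spots outside them per cell-free area, using degraded area where they merge. Keep the two separate, since pooling would dilute the distant difference. The percentage of cells degrading misses this difference, and your exclusions have selectively removed the most active metastatic fields.

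Next time, keep density matched, choose fields using DAPI and add a 4 to 6 hour time point. Film both lines on the same gelatin, every 10 minutes for 16 hours. If the metastatic cells are no faster and dots appear on unvisited gelatin, footprints are unlikely. Also collect 24-hour serum-free medium from equal cell numbers, clear it at 300 g and 2,000 g, and put it on cell-free gelatin overnight, with and without batimastat. If speckling transfers, compare the 10,000 g and 100,000 g pellets with the final supernatant to separate vesicles from soluble enzyme, and blot for MT1-MMP and CD63. If it doesn't, concentrate the medium and retest.

This could contribute to the fourfold invasion difference, so check whether batimastat also closes that gap in Matrigel.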